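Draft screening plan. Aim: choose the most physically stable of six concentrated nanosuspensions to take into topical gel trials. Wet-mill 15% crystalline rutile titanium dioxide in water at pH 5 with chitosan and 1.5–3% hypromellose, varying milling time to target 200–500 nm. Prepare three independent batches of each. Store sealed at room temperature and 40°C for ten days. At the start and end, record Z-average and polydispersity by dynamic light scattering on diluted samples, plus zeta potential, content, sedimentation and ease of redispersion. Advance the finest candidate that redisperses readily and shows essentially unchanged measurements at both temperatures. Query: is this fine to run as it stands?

The usual threats to a milled nanosuspension are ripening and changes in solid form. Rutile is the stable form of titanium dioxide and is practically insoluble at pH 5, so neither should matter over ten days. Aggregation and caking are the realistic failures, and the plan measures both.

The particles could also act on their stabilizers. Illuminated titanium dioxide can oxidize adsorbed polymers, but rutile is generally less photoactive than anatase, ordinary indoor light supplies little ultraviolet, and a 15% suspension shields nearly all of its own volume. Milling may shorten the polymer chains or introduce some media debris, but those effects belong to each candidate as manufactured, and any resulting instability should appear across the three batches.

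Chitosan should remain protonated and soluble at pH 5. A substantial upward drift in pH would weaken that protection, although rutile has little capacity to drive one, and the consequences would register in size or redispersion. Hypromellose gels on heating, but common grades do so well above 40°C in water with little salt.

Dilution for light scattering can break up weak flocs that exist in the concentrate. That would matter if size were the only criterion, but sedimentation and redispersion are assessed on the stored material itself. Such dense particles may settle even when well stabilized, which makes ease of redispersion a sensible test. Strong scattering is manageable by routine dilution, and polymer carried into the diluted sample should contribute little signal beside rutile.

Ten days cannot establish shelf life, and the gel base may alter stability, but the aim is only to choose a candidate for those later trials. None of these risks seems likely to overturn that choice, so the plan is fine to run as it stands.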